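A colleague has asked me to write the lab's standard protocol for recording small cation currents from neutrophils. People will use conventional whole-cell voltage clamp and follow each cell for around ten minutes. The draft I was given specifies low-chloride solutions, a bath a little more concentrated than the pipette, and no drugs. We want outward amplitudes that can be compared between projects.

The line I have to change is "no drugs." It assumes that an unswollen cell has no swelling-activated current and that a bulky anion cannot carry one. Neither holds in neutrophils. Dialysis is enough to activate the channels, and even gluconate has roughly one sixth of chloride's permeability. I have no grounds to expect better from aspartate or methanesulfonate.

I will offer two routes. Anyone who needs nothing delivered by pipette can use amphotericin perforated patch, which largely avoids the current but may let the oxidase activate. Everyone else should use gluconate on both sides, internal ionic strength near 150 mM, and continuous 100 µM NPPB. DCPIB at 10–20 µM is an alternative. Tamoxifen is out because it acts slowly and then makes cells leaky.

Side effects are a fair concern, so each project must try the blocker on its own channel, preferably in perforated cells. Each should also measure what remains, since the size in gluconate is poorly established. More outward current on returning chloride to the bath, at equal free divalents and corrected voltages, reveals unblocked anion channels.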